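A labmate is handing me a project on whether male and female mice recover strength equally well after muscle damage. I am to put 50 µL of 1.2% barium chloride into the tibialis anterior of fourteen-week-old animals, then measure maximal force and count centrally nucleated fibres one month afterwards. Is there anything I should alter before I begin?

If I were examining satellite cells the morning after injury, I would drop to 10 µL, since 50 µL leaves far fewer of them detectable at 18 hours. But my first measurement comes a month later, long after proliferation has become similar with either volume. For recovery of strength I want the muscle broadly injured, because fibres spared by a small injection would supply force that I might credit to repair. I will keep the 50 µL injection, deliver it identically in both sexes, and compare their force with that of uninjured controls.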